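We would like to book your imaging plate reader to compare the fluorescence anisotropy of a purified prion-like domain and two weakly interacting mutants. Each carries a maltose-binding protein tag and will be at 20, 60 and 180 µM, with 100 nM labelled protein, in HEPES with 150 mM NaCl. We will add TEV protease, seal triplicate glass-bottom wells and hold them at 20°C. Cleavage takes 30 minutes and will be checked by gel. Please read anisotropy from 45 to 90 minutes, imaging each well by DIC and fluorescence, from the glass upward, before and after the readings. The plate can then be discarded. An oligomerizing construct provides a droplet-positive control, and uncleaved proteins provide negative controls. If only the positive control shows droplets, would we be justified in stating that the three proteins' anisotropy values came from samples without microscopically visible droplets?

An empty image is persuasive only if droplets would have shown up in it, and your oligomerizing construct tests that with the same plate and optics. Protein droplets are usually denser than the buffer and settle, so they can be missed by focusing only in the solution. Imaging from the glass upward covers both settled and suspended ones. Droplets that excluded the labelled protein could be inconspicuous in fluorescence, but DIC does not depend on the label. Conversely, ones that spread on the glass and gave little DIC contrast should appear as fluorescent patches.

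Timing is the other way the images could misrepresent the samples, because these domains can condense after a lag once the solubilizing tag is removed. Your readings begin fifteen minutes after cleavage should finish, and the gel will show whether it did. More importantly, you image the very wells we measure, both before and after, so droplets that formed during the readings would be there in the second set. To escape notice, they would have to appear and dissolve again within 45 minutes. In sealed wells held at 20°C, with cleavage complete, I see little to drive that reversal. Anything that forms after the last image has no bearing on values already collected.

There could still be oligomers or clusters too small for the microscope to resolve, particularly at 180 µM. These could raise anisotropy by slowing the label's rotation, and so could increased viscosity. That will matter when you interpret differences between the proteins, but it does not conflict with your statement, which is limited to microscopically visible droplets. The uncleaned appearance of a well is also unlikely to confuse us, since the uncleaved controls show what dust and marks on the glass look like without condensation.

If only the positive control shows droplets, I think you would be well justified in saying that the three proteins' anisotropy values came from samples without microscopically visible droplets. I see no need for an extra control or a longer incubation, so let us book the reader.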